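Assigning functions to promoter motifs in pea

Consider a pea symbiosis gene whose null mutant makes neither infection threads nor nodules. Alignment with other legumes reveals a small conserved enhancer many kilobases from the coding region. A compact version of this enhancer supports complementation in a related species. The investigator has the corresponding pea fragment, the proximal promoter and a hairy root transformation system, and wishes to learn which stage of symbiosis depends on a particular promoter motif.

The length of the enhancer fragment should be settled before any motif is mutated. A fragment that only just supports a process can make that process depend on a motif which a longer fragment would render dispensable. Success in a relative does not exclude this.

First, fuse the compact enhancer and a version with several kilobases of native flanks to the same promoter and coding region. Measure the fraction of transgenic root systems rescued for each process, and introduce the mutation into the construct closest to wild type for all of them. Count total and infected nodules using fluorescent rhizobia, with confirmation by sectioning. The difference represents organogenesis without infection. A mutation that abolishes several processes should be retested with a longer enhancer, and absolute necessity should be tested at the native site.

For Lotus NIN, the appropriate fragment is about 5 kb around the cytokinin-element core. It rescues better than 1 kb and keeps nodule formation when the Cyclops-binding element is mutated. This size has support at only one locus, which is why pea needs its own comparison.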